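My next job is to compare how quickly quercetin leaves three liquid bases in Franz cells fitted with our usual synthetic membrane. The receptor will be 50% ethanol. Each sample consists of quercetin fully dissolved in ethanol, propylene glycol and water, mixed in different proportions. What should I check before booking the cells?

I would question the membrane further if I were ranking vesicle compositions. There, nylon can make a lipid-rich quercetin formulation about three times slower than PTFE does, despite similar solution rates.

My samples are all simple solutions, so there are no vesicles to misrank. Ordinary drug binding is what remains, and I can test that directly. I will expose the membrane to each solution at its working concentration and measure recovery. Once I have confirmed that little is lost, I will run the replicates on our usual membrane.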